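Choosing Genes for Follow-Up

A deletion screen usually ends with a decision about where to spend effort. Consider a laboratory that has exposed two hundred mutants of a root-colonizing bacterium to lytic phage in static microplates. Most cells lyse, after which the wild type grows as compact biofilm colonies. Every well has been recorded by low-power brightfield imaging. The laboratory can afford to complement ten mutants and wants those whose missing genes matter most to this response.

The shortlist depends on what the software accepts as biofilm. Mutants that make little matrix may collect into broad aggregates after lysis, although the wild type does not. A generous threshold counts these, and they can supply most of a mutant's signal. The best candidates may therefore be discarded as normal.

Before ranking, run a strain deleted for essential matrix synthesis genes through the entire assay, both infected and uninfected. Objects in its infected wells define the false positives. Segment all images identically, measure the connected components, and place an upper area bound above mature wild-type colonies but below the aggregates. Rank the mutants by total inverted intensity in the remaining objects, listing the excluded material separately.

Test the bound on wells that played no part in choosing it. The infected null should fall near zero without loss of real colonies, and modest changes to the bound should preserve the shortlist. Confirm candidates with a matrix stain, which should replace size filtering if films are confluent or sizes overlap. Support for this filter is narrow, so omit it if the null forms no aggregates.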